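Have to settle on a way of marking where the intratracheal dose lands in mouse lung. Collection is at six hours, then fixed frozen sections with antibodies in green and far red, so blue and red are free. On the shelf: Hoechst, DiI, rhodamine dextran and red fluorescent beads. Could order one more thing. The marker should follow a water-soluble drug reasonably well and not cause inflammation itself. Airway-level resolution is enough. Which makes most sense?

I'd use a lysine-fixable 10 kDa tetramethylrhodamine dextran, making that the one order unless the shelf stock is already labeled fixable. It travels with the liquid, is fairly inert, and should largely remain in the lung at six hours. Plain dextran mostly washes out during processing.

I'd start at 0.5 to 1 mg/mL in the dose itself, typically 50 µL, prepared with endotoxin-free saline. It will show where the dose landed, though the drug may be absorbed sooner.

The others are less suitable:

- Red beads are the best fallback because they are bright and survive processing, but mucus and macrophages move them.
- Hoechst 33342 marks the cells the liquid reached, but can spread to all nuclei once sections are wetted, even after fixation. You would need to image them dry, before any buffer or mountant, then align the antibody images to that map.
- DiI is lipophilic and precipitates in saline, so it follows a soluble drug poorly.

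Lavage or fixative down the trachea can shift the marker, so I'd tie off the lungs inflated with air, perfuse through the right ventricle, and immerse in 4% paraformaldehyde overnight before sucrose. Deposition is patchy, so every lobe needs sampling.

A small pilot against vehicle alone would show autofluorescence and, with a Ly6G stain, any neutrophil influx. Imaging one section dry and again after staining would confirm that the dextran stays put.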